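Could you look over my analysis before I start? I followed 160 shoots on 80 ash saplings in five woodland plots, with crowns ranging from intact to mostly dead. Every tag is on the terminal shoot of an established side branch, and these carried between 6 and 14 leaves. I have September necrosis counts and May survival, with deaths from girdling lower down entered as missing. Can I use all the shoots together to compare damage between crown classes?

Yes, analyse them together. Pooling misleads when badly damaged saplings are represented by very vigorous shoots, typically collar sprouts with more than 20 leaves. Those can stay much healthier than ordinary shoots and make the sickest trees look well. Yours are all branch terminals with at most 14 leaves, so there is no such class to separate.

Fit binomial models with tree and plot random effects. Relate necrosis to crown class and tree cover, then relate mortality to those variables plus necrosis probability and defoliation. Read the crown comparison as usual.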